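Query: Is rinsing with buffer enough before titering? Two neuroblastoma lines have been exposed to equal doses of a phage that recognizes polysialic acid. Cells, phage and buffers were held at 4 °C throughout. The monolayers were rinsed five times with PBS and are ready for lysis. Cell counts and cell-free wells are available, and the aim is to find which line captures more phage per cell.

Lyse the rinsed cells and titer them as planned. Plate several dilutions from each replicate, convert the counts to plaque-forming units per well, subtract the cell-free well value as an estimate of sticking to plastic, and divide by the number of cells.

More elaborate washing becomes necessary when the question is how much phage has entered cells during a warm incubation. Particles remaining on the membrane then masquerade as internal ones. Because acid and proteases deal with this phage incompletely, that experiment needs displacement with soluble polysialic acid and subtraction of an unlysed control.

Your cells stayed at 4 °C, where they bind phage without internalizing it. The surface population is therefore exactly what you set out to measure. Adding competitor would wash your signal away, and subtracting the titer of intact cells would discount real binding.

Take the ordinary precautions. Check that the last rinse contains little phage, that both monolayers stayed attached, and that the phage remains infectious in your lysis buffer. Report the result as bound infectious phage per cell.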